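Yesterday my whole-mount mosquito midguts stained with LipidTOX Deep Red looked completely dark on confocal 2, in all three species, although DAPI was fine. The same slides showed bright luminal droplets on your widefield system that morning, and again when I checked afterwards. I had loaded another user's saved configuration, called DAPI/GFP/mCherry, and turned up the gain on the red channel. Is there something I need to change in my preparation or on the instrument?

Change the instrument settings, as your preparation is fine. The mCherry channel is almost certainly the problem. It normally excites at 561 nm and collects around 580 to 630 nm, whereas LipidTOX Deep Red has its excitation peak near 637 nm and emits near 655 nm. Extra gain can't make up for that mismatch, and the bright droplets afterwards show that the stain survived.

Set up a far-red channel on confocal 2:

- Load the Alexa Fluor 647 or Cy5 preset, and check that the 633, 638 or 640 nm laser is on with a matching beam splitter.
- Collect from about 650 to 720 nm, scanning sequentially with DAPI.
- Start at around 1 to 2% laser power with the pinhole at 1 Airy unit. Bring the gain back down first, to roughly 600 to 700 V on a conventional PMT.
- Focus using DAPI, move into the lumen, and adjust until the brightest droplets sit just below saturation. Do this on your brightest species and keep the settings for all three if you are comparing them.

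The quickest test is one of yesterday's slides, checked on the widefield just beforehand. If it is still dark on the confocal, open the pinhole temporarily and try a known Alexa Fluor 647 or Cy5 slide. If that is dark too, ask the facility staff to check the laser, shutter and detector path. On some systems the red laser has to be switched on separately at startup.

Should confocal 2 have no red laser, use another confocal or stay with the widefield for these slides. Future batches could be stained with LipidTOX Red for the mCherry channel or BODIPY 493/503 for GFP, with an unstained gut to check autofluorescence.

Once it works, save the configuration under your own name. Most systems can also reload the settings directly from a good raw image.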